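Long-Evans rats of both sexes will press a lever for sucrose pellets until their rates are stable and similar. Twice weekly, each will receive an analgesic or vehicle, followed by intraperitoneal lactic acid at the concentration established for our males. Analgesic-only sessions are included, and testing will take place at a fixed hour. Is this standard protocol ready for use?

Comments: The drug might change appetite, but the analgesic-only sessions will expose that.

Less secure is the extension of a stimulus to a group in which it was never characterised. Equal working rates can hide unequal vulnerability, making treatments seem weaker and recovery slower in one group. Should that be your females, you could wrongly declare the analgesic ineffective in them.

Female Fischer 344 rats can lose as much maximal self-stimulation rate at 1.8% acid as males at 5.4%. On limited evidence, a single 5.4% injection can nearly eliminate their responding, without full recovery in two weeks. This is unexplained and inconsistent across labs, so test whether it applies to your strain and task before starting.

1. Give ascending concentrations to a few rats per sex, beginning well below the male value.
2. Select concentrations that suppress pressing partly and about equally.
3. Confirm each rat's original rate before retesting, lengthening the interval if necessary.
4. Analyse each sex separately, stating its concentration.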